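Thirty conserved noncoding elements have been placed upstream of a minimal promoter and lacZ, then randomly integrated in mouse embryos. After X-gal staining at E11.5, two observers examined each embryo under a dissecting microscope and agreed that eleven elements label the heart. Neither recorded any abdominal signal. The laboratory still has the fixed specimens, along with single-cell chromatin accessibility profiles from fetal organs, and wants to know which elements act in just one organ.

Section the heart-positive and liver-accessible elements, embedding without xylene, before declaring any of them inactive in liver. This follows from how a score is produced.

An active enhancer makes enzyme, the enzyme deposits blue product, and an observer must see that product and assign it to an organ. The last link is weak in liver, probably because blue is hard to distinguish in blood-rich tissue immediately beneath a stained heart. Thus "heart alone" and "heart plus liver" can look identical, even to two confident observers. Photograph the embryos and score the organs separately, but hold liver negatives as provisional.

Since doubt does not identify the missed cases, selection needs other clues. Take all eleven heart positives. Then, for each element's strongest overlapping peak, let x be the log-transformed, depth-normalised signal, and compute z = (x − mean)/standard deviation across cell types. Add elements peaking in liver populations, including erythroblasts. Open chromatin is only a modest predictor, so this merely directs the search.

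Looking inside helps only if the product is still there, and xylene can dissolve it. Tell whoever processes the tissue. Move embryos from 70% ethanol through 80%, 95% and three 100% baths, then through paraffin:alcohol mixtures of 50:50, 80:20, 90:10 and 100:0, for 20 minutes apiece. Prefer xylene-free dewaxing and mounting.

To separate the neighbours, cut both at 5 µm. Bright field without counterstain reveals the blue, while haematoxylin and eosin establishes its location. Demand stain within liver cells, which may be sinusoidal erythroblasts, on at least two sections. A nontransgenic embryo controls for background, and retained heart staining checks for processing loss.

Lastly, an insertion site can create its own pattern, so cut further embryos and require three independent ones to agree. State positive/scorable counts and how they were examined, listing unsectioned negatives as "not detected in whole mount". The masking explanation is untested and the frequency of misses unknown, but your sections will show whether these particular calls change.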